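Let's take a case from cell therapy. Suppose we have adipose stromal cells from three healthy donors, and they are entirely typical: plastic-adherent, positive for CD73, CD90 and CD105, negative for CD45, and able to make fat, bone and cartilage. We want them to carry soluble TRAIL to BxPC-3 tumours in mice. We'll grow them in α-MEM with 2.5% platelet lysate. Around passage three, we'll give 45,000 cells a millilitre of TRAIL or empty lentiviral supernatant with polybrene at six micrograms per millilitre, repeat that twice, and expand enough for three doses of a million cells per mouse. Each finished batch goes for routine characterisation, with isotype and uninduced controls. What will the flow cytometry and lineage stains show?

Three rounds of lentivirus with polybrene can slow stromal cell proliferation, so we might wonder whether they also change identity. To fail characterisation, though, the cells would have to lose stable markers or a whole lineage, which is unlikely with a standard polybrene dose at early passage. We may simply need longer to reach our doses. We expect TRAIL and empty-vector batches from all three donors to remain roughly 95% or more positive for CD73, CD90 and CD105, with CD45 at isotype level. After induction, we will see Oil Red O-positive droplets, Alizarin Red-positive mineral and Alcian Blue-positive cartilage matrix. Intensity will vary by donor, while uninduced controls show little or no staining.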